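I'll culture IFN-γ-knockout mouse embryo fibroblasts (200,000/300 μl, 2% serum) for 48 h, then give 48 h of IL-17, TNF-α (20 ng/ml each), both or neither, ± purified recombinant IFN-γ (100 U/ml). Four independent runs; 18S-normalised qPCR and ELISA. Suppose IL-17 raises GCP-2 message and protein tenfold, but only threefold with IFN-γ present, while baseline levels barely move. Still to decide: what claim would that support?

The result would support the claim that added IFN-γ partially inhibits IL-17-induced GCP-2 expression in these fibroblasts, cutting the induced level by about 70%, provided the four runs agree.

Could IFN-γ simply be depressing production generally? Cell loss or a broad shutdown should lower basal secretion too, yet that barely moves. Message also falls relative to 18S, which fewer cells or impaired secretion would not explain. The effect is therefore on induction, and the knockout excludes endogenous IFN-γ as a contributor.

Test the IL-17 × IFN-γ interaction on log values, blocking by run. The TNF-α arms will show whether inhibition extends to another stimulus. Transcription versus message stability remains open.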